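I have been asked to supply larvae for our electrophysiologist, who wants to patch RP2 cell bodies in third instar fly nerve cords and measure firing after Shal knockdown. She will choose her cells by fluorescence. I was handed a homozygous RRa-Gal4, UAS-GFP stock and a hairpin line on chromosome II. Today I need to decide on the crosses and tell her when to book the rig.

A direct cross would leave one driver-GFP copy, so the green cell she patches would probably be aCC. At this age, RP2 generally needs two copies to show up. I should therefore allow several generations to make a stock homozygous for both hairpin and driver, then mate it to the driver stock. Her controls need two driver copies too. Since other labs get mixed results, I will image trial larvae before she books, looking for RP2 behind aCC and green terminals on muscles 2, 9 and 10.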